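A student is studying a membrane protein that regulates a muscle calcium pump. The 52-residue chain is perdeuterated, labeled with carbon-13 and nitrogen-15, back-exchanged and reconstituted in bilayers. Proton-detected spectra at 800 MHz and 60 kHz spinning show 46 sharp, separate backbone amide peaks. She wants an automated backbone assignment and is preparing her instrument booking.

Book the six standard 3D spectra and assign by ordinary carbon matching.

Question 1. Which spectra are these, and how do they connect residues?

They are (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Together they give each amide the CA, CO and CB shifts of its own residue and its predecessor. Matching those sets builds the chain.

Question 2. When does this set fall short, and does that apply here?

It can fail in proteins approaching 300 residues, probably because overlapping amides make carbon grouping ambiguous and many neighbors look alike. Such projects should budget for an additional 4D CO/CA pair or 3D nitrogen-linking pair. Her chain has only 52 residues and its amide peaks are separate, so she has no reason to book either.

Question 3. How should she complete the assignment?

She can run FLYA ten times with tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, accepting shifts with at least 80% agreement. She should then confirm each stretch against the spectra as usual.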